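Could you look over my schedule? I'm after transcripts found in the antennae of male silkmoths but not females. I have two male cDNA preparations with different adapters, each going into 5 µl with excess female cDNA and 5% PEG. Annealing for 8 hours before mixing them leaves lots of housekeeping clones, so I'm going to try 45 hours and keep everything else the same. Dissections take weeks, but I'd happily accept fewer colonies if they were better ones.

Changing only the time could give you an empty lane, easily misread as an absence of male-specific transcripts. Past roughly 18 hours, the surviving strands may pair too slowly to make detectable two-adapter templates.

Keep your 45 hours, but accelerate the second hybridization. Mix the preparations without remelting, add 2.5 µl of 55% PEG to reach 15%, and leave them for 24 hours at 68 °C. These timings aren't established for moths, so use spare cDNA with a spiked marker to check both durations at both final PEG levels first.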